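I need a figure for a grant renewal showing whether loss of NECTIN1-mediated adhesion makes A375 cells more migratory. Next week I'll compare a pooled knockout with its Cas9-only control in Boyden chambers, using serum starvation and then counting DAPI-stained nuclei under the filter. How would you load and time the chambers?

Each count reflects both a cell's genotype and its circumstances when the gradient begins. Sparse or freshly loaded A375 controls cross about as readily as NECTIN1 knockouts, probably for want of adherens junctions, so loading directly over serum can erase your difference.

Load 40,000 cells per 6.5 mm filter with 8 µm pores, and rest them there for 12 hours without serum, insulin or IGF1. Check control viability and junctions on spare filters, and count early crossers for subtraction. Then move the chambers over serum and count after 6 hours.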